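Picture a scrap of retina in a dish, fringed with strands stained for the neuronal protein βIII-tubulin. You would call them axons. But after a loss of blood supply, extra support cells migrate out, and some stain too, exaggerating the apparent regeneration.

Now take a newborn gerbil's cochlea. A gene delivered under the synapsin promoter should light up only neurons, yet most inner hair cells can glow as well, perhaps owing to the high local dose. Both labels earned their reputations in one setting and mark additional cells in another.

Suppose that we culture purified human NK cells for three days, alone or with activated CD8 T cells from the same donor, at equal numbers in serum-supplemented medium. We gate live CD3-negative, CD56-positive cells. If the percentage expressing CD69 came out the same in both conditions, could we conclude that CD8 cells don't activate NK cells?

Again we are letting a label assign identity somewhere new, where it may have spread. CD3 corresponds to the neuronal labels, and NK cells would be the unexpected bearers. This time, though, whatever stains gets thrown away. We might discard the responders and then announce that nothing responded.

With activated CD4 partners, some 6–40% of NK cells can acquire CD3, probably those that made contact, and NK cells can stain dimly for CD4 too. With CD8 partners, we should suspect CD3 transfer and test for it. Check NK purity, label with 5 µM CFSE for 10–15 minutes at room temperature, then quench and wash before mixing. See how many live, labelled singlets carry CD3, and compare CD69 across the whole labelled population, with those cells included.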